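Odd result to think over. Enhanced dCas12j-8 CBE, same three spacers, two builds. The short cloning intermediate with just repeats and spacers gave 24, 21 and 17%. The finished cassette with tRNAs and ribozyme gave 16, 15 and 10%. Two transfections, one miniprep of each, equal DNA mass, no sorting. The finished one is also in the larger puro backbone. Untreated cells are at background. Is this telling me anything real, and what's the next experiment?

It suggests the plain array works, but not yet that it's better. This editor can use three-spacer arrays in HEK293T without tRNAs or a ribozyme, though how the guides become functional is unclear. All three sites fell by roughly a third, which most likely reflects delivery: the larger plasmid gives fewer copies and may transfect worse, and miniprep quality varies. Poorer guide production from the finished cassette comes next.

Before recloning, repeat with fresh preps at equal molarity, adding a pool of the three single-guide plasmids at the same total guide dose. If the plain array matches the pool, keep it. If you need to know whether the extra elements hurt:

- Put both cassettes in the puro backbone and make two independent transfection-grade preps of each.
- Transfect equimolar amounts on three days with a little GFP plasmid, then sequence cells sorted for matched fluorescence at 72 hours.

If the gap disappears, it was the backbone or prep. If it persists, it's the cassette. Either way, I'd use the simpler plain array.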